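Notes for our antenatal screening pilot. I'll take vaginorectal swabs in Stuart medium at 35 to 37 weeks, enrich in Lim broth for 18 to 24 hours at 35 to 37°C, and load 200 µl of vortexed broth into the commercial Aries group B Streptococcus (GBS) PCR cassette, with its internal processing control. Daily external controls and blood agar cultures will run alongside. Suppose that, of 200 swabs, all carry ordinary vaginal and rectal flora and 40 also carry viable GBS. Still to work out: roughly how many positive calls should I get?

If your count came out wrong while every control looked fine, the cause would have to lie in the individual specimens. The processing control shows that extraction and amplification worked, and the external controls show that the assay recognises its control material. Neither shows what grew in a particular broth.

Too many positives could mean that the PCR was amplifying other flora. With 160 GBS-free swabs, a cross-reaction rate of 5% would add eight calls. However, this assay targets a GBS-specific sequence and is designed for exactly this mixed broth. Ordinary enterococci, lactobacilli and other streptococci lack a matching target, so their abundance should add few calls, if any.

Too few positives could mean that a very light inoculum died in transport or was outgrown during enrichment. Culture from the same broth would then be negative too. With prompt transport, though, 18 to 24 hours in selective Lim broth normally takes GBS well above the PCR detection limit, even when competitors make it hard to find on a plate. A strain with a deleted or altered target could also escape the controls, but such strains are uncommon and your cultures should reveal them. Together, these might cost you roughly one or two of the 40.

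You should expect about 40 positive calls, or 20%, with roughly 38 to 42 being unsurprising and about 160 negatives once any invalids are repeated. Culture may find slightly fewer, so an occasional PCR-positive, culture-negative broth is more likely to contain missed GBS than a cross-reacting organism.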